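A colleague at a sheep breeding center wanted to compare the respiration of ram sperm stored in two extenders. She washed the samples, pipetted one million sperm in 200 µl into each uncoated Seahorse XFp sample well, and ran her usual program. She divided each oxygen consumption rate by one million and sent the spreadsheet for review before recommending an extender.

Dividing by the number loaded is what most people would do, but it assumes that all those cells were measured. The probe encloses only 2 µl during a reading. With sperm dispersed through 200 µl, her signal came from about 10,000 cells, so her per-sperm rates are roughly 100 times too small. Rescaling may not rescue the comparison, since so few cells may barely register above the blanks.

She should repeat the run with a denser suspension. About 8 × 10⁶ per well gives steady oxygen consumption and acidification rates with mouse sperm, without any adhesive. That load is unproven for rams, so she should test loads on either side of it.

Each cycle should have two minutes of mixing, one of waiting and three of measurement. Oxygen will dip while the probe is down, and a suitable load lets it return fully before the next reading, with no drift in untreated wells. Finally, she should mix each well, count a 10 µl sample, and divide its rate by (sperm per µl × 2 µl).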